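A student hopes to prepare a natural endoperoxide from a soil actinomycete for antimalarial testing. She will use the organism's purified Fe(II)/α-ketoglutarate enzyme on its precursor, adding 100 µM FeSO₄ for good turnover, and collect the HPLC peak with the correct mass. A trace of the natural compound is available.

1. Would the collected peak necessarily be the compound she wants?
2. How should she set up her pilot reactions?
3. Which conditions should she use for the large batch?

1. No. The fungal enzyme NvfI, supplied with 100 µM FeSO₄, gives an isolable hemiacetal of the same mass as its endoperoxide, seemingly through rearrangement by free Fe(II). Should the bacterial system act similarly, she would send a compound with no peroxide for testing.

2. She should purify the protein without EDTA and start with no added iron. NvfI then makes mainly endoperoxide, using metal that is already there. A reasonable mixture is 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, held at 30 °C for 2.5 hours. One matched tube gets 100 µM FeSO₄, and another gets 1 mM EDTA to check metal dependence. If the unsupplemented enzyme does nothing, roughly one equivalent of iron is worth attempting, though success is uncertain.

3. She should choose by comparing LC–MS retention times with the natural compound, since peak size says nothing about identity. Unless both conditions give the same product, she should scale up without the supplement and confirm that product's structure before testing.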